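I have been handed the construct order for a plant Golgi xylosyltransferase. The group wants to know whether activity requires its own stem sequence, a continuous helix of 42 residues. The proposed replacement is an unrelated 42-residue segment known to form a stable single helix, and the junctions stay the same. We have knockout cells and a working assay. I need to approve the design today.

The usual move is to match residue counts, which falls short when a flexible linker replaces a helix: it can be too long, and fail where half as many residues would work. That would call for several lengths. My replacement is itself helical, though, so both segments span about 42 × 1.5 = 63 Å. Here the count really does control length. I will order the design as drawn and compare localization, cellular product and activity per unit enzyme with wild type. Full rescue would make the native sequence dispensable for activity here.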